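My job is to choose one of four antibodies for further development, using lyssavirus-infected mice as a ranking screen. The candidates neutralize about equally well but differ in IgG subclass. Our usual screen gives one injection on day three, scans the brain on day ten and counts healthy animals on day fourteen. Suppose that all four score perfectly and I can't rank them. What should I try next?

I could lower the dose, but first I notice that the screen ends while each candidate is still abundant. When something capable of regrowth is under temporary pressure, treatments that stall it and treatments that lead to lasting control can tie. They separate only as the pressure lifts.

Equal neutralization could explain my tie, while the subclasses may differ in recruiting the host's defences through Fc. I might call them equivalent and discard the only one that keeps mice alive.

So the next thing to try is more time. A single injection can buy a reprieve and no more, even in immunocompetent animals. Clear scans can give way to viral resurgence two to three weeks after dosing, with deaths continuing into the third month. Not every lab finds this, so it's a possibility to test.

I'll rank on four-month survival, with repeated imaging of inoculation site, spine and brain, and quantitative RT-PCR at the end. I'll measure each half-life, and compare the leader with an equally neutralizing, Fc-disabled version. Six mice per group could leave even a large gap unresolved, so I'll size the groups beforehand. I'll also add a later dosing day and analyse it separately, expecting poorer protection but allowing for the scant evidence that the order can reverse.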